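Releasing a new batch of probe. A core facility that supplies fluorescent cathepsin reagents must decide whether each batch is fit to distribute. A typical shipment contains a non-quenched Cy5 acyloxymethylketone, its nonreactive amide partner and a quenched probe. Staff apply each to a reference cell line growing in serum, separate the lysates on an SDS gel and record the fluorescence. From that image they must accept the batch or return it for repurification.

The acceptance rule must allow for a bright band in the negative control. Non-quenched probes of this family can label serum albumin with no help from the warhead, and SDS-PAGE does not remove the signal. A rule that equates any fluorescence in the amide lane with contamination by active probe will therefore reject sound material.

Test each reagent at 1 µM for four hours, after one hour with either 50 µM JPM-OEt or 0.1% DMSO, and read the gel in two regions. Near 66 kDa, expect strong, inhibitor-resistant signal from the active probe and the amide, and weak signal from the quenched probe. At roughly 24–35 kDa, require the active probe to give bands that the inhibitor largely removes and the amide does not produce. The quenched probe may show mainly cathepsin L. Hold the batch for investigation if the amide labels this lower region.

The albumin pattern is documented only qualitatively and may differ with other dyes or scaffolds. Record it with a trusted batch in the facility's own cells before fixing any limits.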